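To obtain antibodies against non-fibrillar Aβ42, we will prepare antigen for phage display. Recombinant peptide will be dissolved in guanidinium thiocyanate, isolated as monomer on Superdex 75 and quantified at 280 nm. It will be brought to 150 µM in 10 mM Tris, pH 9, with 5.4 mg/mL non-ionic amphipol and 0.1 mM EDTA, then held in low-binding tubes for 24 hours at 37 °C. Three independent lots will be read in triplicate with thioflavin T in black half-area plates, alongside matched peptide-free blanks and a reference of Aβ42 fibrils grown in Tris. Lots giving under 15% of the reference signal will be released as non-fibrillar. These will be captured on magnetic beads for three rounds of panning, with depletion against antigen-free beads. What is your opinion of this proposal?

Everything downstream depends on a dim well meaning few fibrils, so let's work out what shares that well. Aβ42 at 150 µM is about 0.68 mg/mL, making the amphipol eight times more abundant by mass. If its particles weigh roughly 50 to 100 kDa, we have around 50 to 100 µM of them, against a typical 10 to 20 µM of thioflavin T. There is plausibly enough polymer to take up much of the dye or coat the fibril surfaces where it binds.

Being non-ionic, the amphipol should not attract the cationic dye electrostatically, but it still offers hydrophobic interiors. The matched blanks subtract any fluorescence this creates. They cannot reveal lost sensitivity, because they contain no fibrils, and the reference apparently contains no amphipol. If the polymer suppressed the response fivefold, a half-fibrillar lot would read 10% and pass. Three lots would simply share that error. Thioflavin T also loses signal in alkali, which could add to the mismatch if samples are read at pH 9 and the reference is not.

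Could we assume fibrils never form? High pH and amphipol may well stabilise oligomers, but we are roughly a hundredfold or more above the peptide's usual solubility, with a full day at 37 °C. That leaves ample opportunity, and even a minority of fibrils could dominate panning by presenting repeated epitopes.

The other worries are weaker. Gel filtration removes guanidinium and pre-existing seeds, and the single tyrosine gives adequate absorbance at these concentrations. EDTA covers trace metals. Bead depletion handles the support, while any polymer binders can be recognised during ordinary clone screening.

I am confident the release test is unvalidated, though unsure how much suppression actually occurs. Before panning, I would add two precautions. We should spike known fibril fractions into the complete amphipol buffer and set the threshold from that curve. We should also examine each lot by negative-stain electron microscopy, so that release does not depend on dye binding alone.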